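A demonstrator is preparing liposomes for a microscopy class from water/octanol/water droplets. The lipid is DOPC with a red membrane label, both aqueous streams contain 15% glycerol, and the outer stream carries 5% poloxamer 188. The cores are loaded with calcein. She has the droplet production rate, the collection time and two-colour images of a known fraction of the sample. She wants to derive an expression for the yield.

Each droplet gives at most one vesicle by shedding its octanol. In glycerol-free mixtures, 5% poloxamer can burst vesicles at this stage, though laboratories differ, and 0.1% is then worth trying. Her streams contain glycerol, so she can keep the customary 5%.

Production at rate f for time t supplies ft droplets. Survivors appear as red rings holding calcein, so counting them also checks retention. Finding n in a well-mixed sample fraction q implies n/q altogether. The yield is therefore n/(qft).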